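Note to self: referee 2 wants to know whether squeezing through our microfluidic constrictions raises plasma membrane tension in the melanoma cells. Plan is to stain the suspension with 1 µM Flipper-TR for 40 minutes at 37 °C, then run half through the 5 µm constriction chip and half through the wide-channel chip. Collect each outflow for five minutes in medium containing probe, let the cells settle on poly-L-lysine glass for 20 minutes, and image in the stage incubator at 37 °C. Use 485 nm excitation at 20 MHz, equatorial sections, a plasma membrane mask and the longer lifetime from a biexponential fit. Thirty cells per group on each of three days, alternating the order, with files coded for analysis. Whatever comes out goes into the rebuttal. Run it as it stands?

Let's first ask whether we would be reading the probe properly. Excitation at 485 nm and the longer fitted lifetime are standard for Flipper-TR, and 20 MHz leaves 50 ns between pulses, ample for a typical lifetime near 5 ns. Some probe may be internalised over 40 minutes, but the membrane mask largely handles that. Probe in the collection medium guards against washout, and the wide channels, alternating order and coded files give us a fair comparison.

Now let's follow one cell. It deforms in the constriction, leaves, waits up to five minutes in the collection tube and settles for another 20. We therefore measure it at least 20 to 25 minutes after the load has gone. Membrane tension typically relaxes over seconds to a few minutes as cells recover their shape and adjust their membrane area. Meanwhile, attachment to poly-L-lysine imposes its own tension on both groups. There is a serious risk that a real rise would disappear before we looked.

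Could we still use whatever came out? Equal lifetimes would not distinguish no rise from a rise followed by recovery, yet in the rebuttal they would read as evidence against an effect. A difference would also be ambiguous, because Flipper-TR reports lipid packing, which by then could reflect membrane repair or altered composition. More cells would fix neither problem, and shorter settling would still miss the squeeze itself.

So we should not run it as it stands, and I am confident of that. We should move the measurement onto the chip, using a coverslip base at 37 °C, and compare cells upstream, inside the constrictions and just after exit, keeping the wide-channel control, three days and coded analysis. Because a single transit may yield too few photons, we should pool membrane photons across cells at each position within each day. We should also image a probe-filled chip without cells, so that any wall fluorescence can be excluded from the mask.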